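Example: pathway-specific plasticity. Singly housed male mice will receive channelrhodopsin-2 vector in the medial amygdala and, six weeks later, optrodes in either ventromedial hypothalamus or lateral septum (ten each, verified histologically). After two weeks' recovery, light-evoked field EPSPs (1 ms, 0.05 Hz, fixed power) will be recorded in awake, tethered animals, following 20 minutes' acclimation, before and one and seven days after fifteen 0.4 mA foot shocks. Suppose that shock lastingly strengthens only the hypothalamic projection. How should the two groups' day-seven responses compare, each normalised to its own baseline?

With light power fixed, the field EPSP reports the strength of transmission from the stimulated amygdala axons at each site. Dividing by each animal's baseline removes stable differences in opsin expression and optrode placement. Expression should be near its plateau by eight weeks, and one pulse every 20 seconds is too infrequent to be expected to induce plasticity.

Could handling over the week change the responses and imitate the shock effect? To create the difference between groups, it would have to strengthen the hypothalamic pathway selectively and lastingly, because both groups are handled identically. Three sessions of tethering are mild compared with fifteen foot shocks, and the 20 minutes of acclimation lets the immediate arousal subside before every recording, including the baseline. Handling is therefore unlikely to alter the comparison.

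On day seven, the hypothalamic group's normalised response should be above 100% of baseline, by an amount the premise does not specify, while the lateral septum group's should remain near 100%. The hypothalamic group will show the larger normalised response.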